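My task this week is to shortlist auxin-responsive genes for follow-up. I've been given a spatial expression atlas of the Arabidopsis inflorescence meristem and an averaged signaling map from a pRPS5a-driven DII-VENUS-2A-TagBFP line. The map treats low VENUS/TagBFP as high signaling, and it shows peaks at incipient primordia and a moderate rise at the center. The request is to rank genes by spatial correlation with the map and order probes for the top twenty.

My ranking will inherit any bias in that map. The same backbone without a degron has a depressed ratio at the center, so stem-cell genes could climb my list simply because of where they are expressed.

Before ordering anything, I need a matched nondegradable line, imaged exactly like the sensor and analyzed in the same layer. I'll align on centers and primordia, normalize every control meristem to its peripheral median, and average in narrow bins to obtain B(x). Then I'll rank against C − R/B(x), where R is the sensor ratio and C is a single constant above all ratios. The division is sensible but unvalidated, as it supposes both lines are biased by the same factor. I'll therefore flag genes whose ranks shift sharply.

Central auxin signaling could still be real. I'll accept an excess over the periphery if the sensor's mean raw center/periphery ratio, divided by the control's, stays clearly below one when I bootstrap plants from both lines. Until then, candidates that owe their rank to the center stay on hold.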